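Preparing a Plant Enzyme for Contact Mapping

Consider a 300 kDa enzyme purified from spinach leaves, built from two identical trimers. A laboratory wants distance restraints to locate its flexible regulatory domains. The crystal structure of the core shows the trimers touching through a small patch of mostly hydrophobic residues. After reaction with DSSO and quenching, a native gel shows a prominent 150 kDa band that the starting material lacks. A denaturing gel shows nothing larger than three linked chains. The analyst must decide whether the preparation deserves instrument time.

The small hydrophobic patch is the telling feature. DSSO mainly joins lysines, so it may link chains within each trimer and leave the junction unbridged at any dose. A ladder ending at three chains is therefore compatible with a successful reaction. Such a modified assembly can also separate during electrophoresis despite being whole in solution. How often this happens is unknown, and the gel alone cannot distinguish it from true dissociation.

Size-exclusion chromatography makes the distinction. Select a resin that resolves 150, 300 and 600 kDa, and load similar concentrations of reacted and unreacted enzyme in physiological buffer. Collect the reacted material that elutes at the position of the unreacted hexamer, excluding fractions that overlap other species. Reject the preparation only if the yield is inadequate. Should the control itself dissociate, substitute another solution technique at the working concentration.

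Digest reduced monomer and oligomer bands separately, accepting links as intersubunit only when extracted ion signals are absent from the monomer. Within the known core, most linked alpha carbons should lie no more than about 26 Å apart.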